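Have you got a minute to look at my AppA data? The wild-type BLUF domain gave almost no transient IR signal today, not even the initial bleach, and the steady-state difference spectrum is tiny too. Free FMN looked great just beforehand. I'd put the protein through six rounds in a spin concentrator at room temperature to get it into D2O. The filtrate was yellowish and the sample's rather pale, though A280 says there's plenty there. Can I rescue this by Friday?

Probably, yes. The yellow filtrate and pale sample suggest you washed out the flavin, and apoprotein still absorbs at 280 nm. Your FMN result clears the instrument.

1. Spin out aggregates and take a UV-visible spectrum. Compare A280/A445 with your original stock to estimate the loss.

2. Add a two- to fivefold excess of FAD or FMN, matching your earlier samples if possible, and leave overnight at 4 °C in the dark. Dissolve it in D2O buffer to preserve your exchange.

3. Remove free flavin on a desalting column equilibrated in D2O buffer, since it would add its own transient signal. Yellow colour eluting with the protein indicates rebinding.

4. Concentrate once at 4 °C to your usual working concentration, watching for colour in the filtrate.

5. Before using laser time, check that blue light gives the roughly 10 nm red shift, recovering over tens of minutes or longer in D2O. Let the sample recover fully before measuring.

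Thaw a spare aliquot or start a culture today, because protein that has unfolded may not rebind. Exchange that backup with one cold desalting step under red light, as warmth and repeated washing probably caused the loss.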